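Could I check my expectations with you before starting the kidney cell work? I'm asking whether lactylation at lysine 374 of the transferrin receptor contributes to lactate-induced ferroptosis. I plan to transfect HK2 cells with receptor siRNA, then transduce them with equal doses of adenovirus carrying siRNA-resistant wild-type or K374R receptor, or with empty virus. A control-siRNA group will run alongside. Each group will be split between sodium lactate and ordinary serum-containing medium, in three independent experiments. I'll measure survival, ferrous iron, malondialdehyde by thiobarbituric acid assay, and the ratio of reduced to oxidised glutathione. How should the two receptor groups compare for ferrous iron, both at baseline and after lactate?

If this experiment gave a wrong answer despite good controls, the likeliest route would be that K374R lowered iron simply because it was a poorer receptor. Equal virus doses do not guarantee equal amounts of functional surface protein, and neither empty virus nor control siRNA tests this. A mutant that folded badly or bound transferrin weakly would appear protective, and the protection would be credited to missing lactylation.

That would require a substantial defect, which is unlikely here. Arginine preserves the positive charge, and residue 374 lies in the apical domain, whereas transferrin binds mainly to the helical and protease-like domains. The untreated groups also offer a partial check, since a badly impaired mutant should resemble empty virus and fail to restore baseline iron. Because cells buffer their iron, a milder defect could escape notice, so comparing surface receptor and labelled transferrin uptake without lactate would strengthen the attribution.

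A second route is that lysine 374 might carry another modification, such as acetylation, which arginine would also prevent. Nothing given suggests that this dominates, and it would have to respond to lactate to mimic the predicted pattern. It limits the wording of the conclusion more than the prediction: the iron data establish a need for the lysine, while a lactyl-lysine blot of the immunoprecipitated receptor connects that need to lactylation.

At baseline, wild type and K374R should therefore have similar ferrous iron, with both restoring it relative to knockdown plus empty virus. If lactylation at this site contributes, lactate should raise ferrous iron clearly in wild-type cells and less in K374R cells, although residual endogenous receptor and other pathways may leave some rise. The mutant should correspondingly show less malondialdehyde, a higher ratio of reduced to oxidised glutathione and better survival. The informative result is the difference in the lactate-induced increase, and equal increases would argue against a major role for this site.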